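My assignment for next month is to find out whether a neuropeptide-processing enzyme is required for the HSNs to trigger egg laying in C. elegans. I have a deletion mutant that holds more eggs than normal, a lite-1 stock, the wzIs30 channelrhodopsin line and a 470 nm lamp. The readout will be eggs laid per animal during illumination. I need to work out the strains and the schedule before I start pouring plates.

Above all, I need to assay cross progeny with a single copy of wzIs30. Some homozygotes develop abnormal HSNs, and a small percentage are visibly egg-laying defective. Heterozygotes have normal-looking HSNs. This rests on observations made during routine worm work, without numbers, but I will design around it.

Putting two copies in both mutant and control would cancel the problem only if both were equally affected. It is unsettled whether any mutant is more prone to it, and if mine is, I could blame peptide processing for a developmental fault. Removing egg-bloated homozygotes beforehand is workable for some genotypes, but my deletion causes retention itself, so that screen would be confounded.

I need four strains. The control pair is lite-1 with homozygous wzIs30 and lite-1 without it. The mutant pair is the same, with the deletion homozygous in both. I will culture them at 20°C and mate transgenic males to nontransgenic hermaphrodites within each pair. Fluorescence then identifies the cross progeny. Each assay day needs its own crosses, since letting heterozygotes self would bring back two-copy animals.

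For food, I will dilute 100 mM all-trans retinal in ethanol to 0.4 mM in OP50 culture, seed 200 μl on each 60 mm NGM plate, and grow the lawns for 24 hours at 25–37°C. I will make no-retinal plates alongside them.

Fluorescent late L4 hermaphrodites go onto both kinds of plate. After 24 hours, I will count eggs laid during 60 seconds of 470 nm light at 3.2 mW/cm². One copy should give reliable laying in the retinal-fed controls. An unexpectedly weak response would send me to look at HSNs in unselected animals of both genotypes, and I would change the transgene if it left even heterozygotes abnormal.

This week I will start building the four strains and generating males from the two transgenic ones.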